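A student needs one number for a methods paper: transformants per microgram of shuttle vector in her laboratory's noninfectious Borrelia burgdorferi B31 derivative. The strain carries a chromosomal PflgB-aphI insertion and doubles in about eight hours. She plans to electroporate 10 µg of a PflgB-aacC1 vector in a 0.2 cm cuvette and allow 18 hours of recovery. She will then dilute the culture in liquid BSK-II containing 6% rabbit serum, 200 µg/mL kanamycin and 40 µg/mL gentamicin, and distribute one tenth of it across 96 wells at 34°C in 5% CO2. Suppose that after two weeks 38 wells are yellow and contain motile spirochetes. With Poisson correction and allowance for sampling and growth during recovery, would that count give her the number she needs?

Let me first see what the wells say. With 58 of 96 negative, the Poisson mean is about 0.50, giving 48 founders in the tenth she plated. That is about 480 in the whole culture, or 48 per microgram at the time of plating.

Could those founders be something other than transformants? Colour and motility show only that spirochetes grew, so I need to know what else could let them grow. Kanamycin excludes none of her cells, which leaves gentamicin to do all the selecting. Spontaneous mutants are one possibility, and some protection from the resident marker is another. Nothing in the count distinguishes either from uptake of the vector.

I can't get further by argument, since a kanamycin marker need not affect gentamicin at all. Limited experimental evidence, though, indicates that this one does. PflgB-aphI can raise the gentamicin MIC from about 20 to about 80 µg/mL, allowing untransformed cells to grow at her 40. How many of these wells arose that way is unknown, so I would not call 48 per microgram a transformation frequency.

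I'd have her measure the marked parent's MIC in a twofold series from 10 to 640 µg/mL, then repeat the transformation at twice that value, probably 160 µg/mL, with kanamycin unchanged. Cells carrying aacC1 grow well above that dose. She should passage every positive well to dilute out input DNA, test it for the vector by PCR, and apply the Poisson correction to confirmed wells only. The result should be reported as measured after 18 hours of recovery, since she does not know how much the pulsed cells divided.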